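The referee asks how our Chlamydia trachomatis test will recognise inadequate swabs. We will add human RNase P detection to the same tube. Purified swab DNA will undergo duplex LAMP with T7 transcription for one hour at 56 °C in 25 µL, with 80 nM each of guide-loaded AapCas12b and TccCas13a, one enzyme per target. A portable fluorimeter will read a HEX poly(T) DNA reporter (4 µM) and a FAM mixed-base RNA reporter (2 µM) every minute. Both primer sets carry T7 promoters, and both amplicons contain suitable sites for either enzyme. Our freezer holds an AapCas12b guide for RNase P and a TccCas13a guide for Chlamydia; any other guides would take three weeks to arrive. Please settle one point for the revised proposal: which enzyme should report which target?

The guides in the freezer favour AapCas12b for RNase P and TccCas13a for Chlamydia. Temperature is no objection, since both enzymes work at 56 °C. Both amplicons carry T7 promoters and suitable sites, so either enzyme will have a substrate. Abundant human DNA could compete with a scarce bacterial target during LAMP, but exchanging the enzymes would not remove that competition.

What remains untested is whether each colour belongs to only one enzyme. Validating each enzyme with its own reporter would look perfect even if it also cut the other. Cas13 is unlikely to cut poly(T) DNA, because its chemistry requires a ribose 2′ hydroxyl. The reverse is less secure. Cas12 collateral activity prefers single-stranded DNA, but in some family members it extends to RNA. Whether AapCas12b would appreciably cut this mixed-base reporter is unknown, though an hour with 2 µM substrate gives it the opportunity. Reports conflict on whether such cleavage produces false signals in a shared tube.

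The consequences depend on the assignment. With the existing guides, every adequate swab activates AapCas12b, so any RNA cleavage would appear in the Chlamydia channel of uninfected patients. Raising the threshold to hide it could sacrifice weak positives. With the assignment reversed, AapCas12b is activated only when Chlamydia is present, and any leakage adds control signal to a sample that is already positive. In a negative sample, where adequacy matters most, FAM still depends on human DNA, and an empty swab leaves both channels dark.

Reversal costs two guides and three weeks. That is a modest price at the proposal stage for a design in which the control cannot trigger a diagnosis by this route. Confidence is high that it is the safer arrangement, although the leakage itself remains only a risk. While the guides are in transit, its size can be measured with existing stock by running human DNA with both reporters and no TccCas13a, and comparing FAM traces with and without AapCas12b.

The proposal should assign Chlamydia to AapCas12b with the HEX DNA reporter, and RNase P to TccCas13a with the FAM RNA reporter, with the new guides ordered now.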